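A snail neuron alone in a dish depolarizes when given a nitric oxide donor. Inside its ganglion it hardly responds, because the tissue already makes the messenger. Inhibit that production and the donor works again. We tell users this because any important input can look idle when the surroundings provide it too.

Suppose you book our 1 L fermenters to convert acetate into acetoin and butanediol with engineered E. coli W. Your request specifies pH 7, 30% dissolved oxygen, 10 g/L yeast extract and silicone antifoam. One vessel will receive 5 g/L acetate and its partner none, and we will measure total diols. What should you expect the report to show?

Both vessels start with an alternative to the input under test, so that input has little chance to stand out. Extract surrounds your cells with usable carbon much as the ganglion bathes its neuron in messenger. Expect growth in both, and titers that may be nearly equal. The raw titer would flatter your process, while the difference would undersell your strain.

Keep the partner vessel, but don't expect subtraction to rescue the run. Here you remove the competing supply by changing the recipe, and must still support growth. We recommend mineral medium with about 0.9 g/L aspartate, which works for unknown reasons, and vitamins, whose omission can halve reactor yield. Bring a host lacking ldhA and adhE if you can, even at this oxygen level. Give aspartate only at the start, then pulse acetate alone back to 4 g/L. Expect roughly 0.08 g of net diols per gram of acetate consumed.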